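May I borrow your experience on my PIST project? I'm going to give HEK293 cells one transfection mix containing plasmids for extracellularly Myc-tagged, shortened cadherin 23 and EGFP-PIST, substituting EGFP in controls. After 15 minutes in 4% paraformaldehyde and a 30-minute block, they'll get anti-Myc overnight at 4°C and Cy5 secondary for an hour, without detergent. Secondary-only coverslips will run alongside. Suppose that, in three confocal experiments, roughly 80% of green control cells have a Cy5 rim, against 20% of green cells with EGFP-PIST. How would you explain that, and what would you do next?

Without detergent, anti-Myc should mainly reach extracellular tags, so a rim reports surface cadherin 23. Paraformaldehyde can make some cells leaky, and overnight incubation gives antibody ample time to enter them. However, entry would tend to add internal staining in both groups, and would hardly remove rims selectively from PIST cells.

A second possibility is that green cells lack the cadherin plasmid. Complexes formed in one mix carry many plasmid copies, so co-delivery is usually high, and the controls put it at roughly 80% or more. Explaining the result this way would require it to fall to around 20% merely because the partner plasmid changed, which is implausible with matched DNA amounts.

Competition for expression machinery could also push cadherin below the visible threshold. Yet three quarters of the otherwise positive cells would have to cross that threshold. Because transient expression commonly spans roughly ten- to a hundredfold between cells, this would probably require at least a severalfold reduction. The control already bears the burden of strongly expressed EGFP, and an equal mass of the larger PIST plasmid supplies fewer promoters, so competition on that scale is unlikely.

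The best reading is that PIST reduces surface cadherin 23. As PIST is a Golgi-associated PDZ protein, the likeliest mechanism is binding to the cadherin's tail and retaining it at the trans-Golgi network, although increased internalisation or degradation could also remove the rim. The next step is to stain surface Myc, then permeabilise and label total Myc in another colour alongside TGN46. Retention predicts a lower surface-to-total ratio, with cadherin accumulating beside EGFP-PIST, whereas degradation predicts less total protein, which can be checked by immunoblot. Deleting the cadherin's C-terminal PDZ-binding motif should then restore the rim if that interaction is responsible.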